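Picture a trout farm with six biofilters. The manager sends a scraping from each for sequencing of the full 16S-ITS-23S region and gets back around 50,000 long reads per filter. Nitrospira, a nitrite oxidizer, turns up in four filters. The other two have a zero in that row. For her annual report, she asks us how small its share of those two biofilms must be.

Our answer is that these data cannot tell her. I know fifty thousand reads feels like plenty, and the rule of three offers you 0.006%. But reads sample only what survives the workflow. If the resident strains barely amplify, or get the wrong label, a genus can be ten percent of the biofilm and still score zero. Doubling your limit for safety won't cover that. And those four positive filters? They may house different strains, so they cannot vouch for the other two.

Go back to the same DNA with different primers. Run Nitrospira qPCR beside total bacterial qPCR, with known positives and extraction blanks. If the target stands clearly above the blanks, sequencing missed it. If it doesn't, give her the validated qPCR detection limit divided by total 16S copies.

This failure hasn't appeared consistently across laboratories, so also test your own pipeline on a mock community, ideally with biofilter strains. Until the qPCR is done, her report should say, "Nitrospira was not detected in about 50,000 reads per filter, by a method that can miss abundant organisms."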